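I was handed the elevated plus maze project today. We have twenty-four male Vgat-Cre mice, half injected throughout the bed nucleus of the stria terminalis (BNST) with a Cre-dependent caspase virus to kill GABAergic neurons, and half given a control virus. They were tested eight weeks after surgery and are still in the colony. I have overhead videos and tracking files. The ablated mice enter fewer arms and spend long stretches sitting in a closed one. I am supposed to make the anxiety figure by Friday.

Before I label that axis, I need to know what the sitting is. These neurons restrain the posterior basolateral amygdala, and eight weeks without them is long enough for epilepsy to develop. A seizure or its aftermath would look like fear to the tracker. Novelty seems to be a trigger, though that is only an informal observation, so normal home-cage activity cannot reassure me.

Today I can score the videos blind for facial movements, nodding, clonus and falls, and check for unexplained deaths. But video misses subtle seizures, so what I really need is synchronized video-EEG on the maze. I will request frontal and parietal screws with a cerebellar reference in both groups, sampling at 1 kHz through several home-cage days, the transfer and a retest.

Using baseline and control traces to set thresholds, I will check every pause for spikes or large discharges followed by flattening. I will report seizure incidence and compare arm entries with and without seizures and their EEG-defined recovery periods. Even a surviving difference might reflect chronic epilepsy.

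Friday's legend will say "effect of ablation" and name seizures as an untested explanation.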